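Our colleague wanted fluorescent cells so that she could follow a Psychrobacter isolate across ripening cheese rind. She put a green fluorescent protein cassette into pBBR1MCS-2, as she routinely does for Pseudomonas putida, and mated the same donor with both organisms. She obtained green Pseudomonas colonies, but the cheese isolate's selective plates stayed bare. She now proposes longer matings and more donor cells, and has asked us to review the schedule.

The Pseudomonas colonies show that her donor transfers DNA, but they do not show that Psychrobacter can replicate it. If it cannot, longer matings will achieve nothing.

She should first try an empty version carrying a native Psychrobacter plasmid's replication gene, promoter and origin. The plain empty vector belongs beside it, since that works in some laboratories and her isolate needs its own check. Colonies from the shuttle alone would point to replication. She should move the cassette only after recovering intact shuttle and confirming antibiotic-free retention over the ripening period.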